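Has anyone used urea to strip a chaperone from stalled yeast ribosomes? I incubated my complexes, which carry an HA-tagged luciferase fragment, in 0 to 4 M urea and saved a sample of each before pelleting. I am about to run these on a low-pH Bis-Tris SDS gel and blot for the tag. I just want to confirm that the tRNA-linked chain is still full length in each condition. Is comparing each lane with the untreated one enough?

Your bands come from protein joined to tRNA, and both parts affect migration. After incubation at intermediate urea concentrations, peptidyl-tRNA can run faster despite SDS, so an intact chain may look truncated. Digest part of each incubated sample with RNase A and run it alongside. A level row at the full-length free-chain position means the dip depends on the tRNA and should not be read as cleavage or unfolding. If differences remain, check for incomplete digestion, proteolysis or gel distortion. The evidence covers only one protein system, so let this control decide for yours.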